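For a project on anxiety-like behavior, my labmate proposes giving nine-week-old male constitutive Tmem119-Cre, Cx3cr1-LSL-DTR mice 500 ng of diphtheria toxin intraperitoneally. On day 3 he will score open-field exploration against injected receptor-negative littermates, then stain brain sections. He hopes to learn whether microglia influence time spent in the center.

Brain staining will show only part of the damage. He should assume that lung interstitial macrophages and some lung monocytes go too, and quantify them in additional animals 24 hours after injection.

Since 50 ng removes the interstitial macrophages without reducing microglia, testing both genotypes at that dose is the natural first step, though not a proven control. Changed exploration in receptor-bearing mice with verified intact microglia would not require their loss. A difference only at 500 ng would still leave peripheral causes open. He should add the low-dose pair before starting.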